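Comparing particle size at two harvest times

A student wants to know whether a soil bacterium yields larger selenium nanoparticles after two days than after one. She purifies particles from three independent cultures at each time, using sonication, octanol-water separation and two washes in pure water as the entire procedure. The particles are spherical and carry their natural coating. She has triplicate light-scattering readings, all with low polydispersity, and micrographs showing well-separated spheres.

These readings arise from fluctuations in scattered light as particles diffuse, so clusters register as larger particles. That matters after detergent treatment, when even mild Triton X-100 can aggregate naturally capped selenium more than boiling SDS while removing less cap. Laboratories report mixed results, so check composition and aggregation separately if you introduce either reagent.

Here the washes contained only water, and no detergent effect needs untangling. Average the readings for each culture, compare harvest times using cultures as replicates, and report the difference in hydrodynamic diameter with its confidence interval.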